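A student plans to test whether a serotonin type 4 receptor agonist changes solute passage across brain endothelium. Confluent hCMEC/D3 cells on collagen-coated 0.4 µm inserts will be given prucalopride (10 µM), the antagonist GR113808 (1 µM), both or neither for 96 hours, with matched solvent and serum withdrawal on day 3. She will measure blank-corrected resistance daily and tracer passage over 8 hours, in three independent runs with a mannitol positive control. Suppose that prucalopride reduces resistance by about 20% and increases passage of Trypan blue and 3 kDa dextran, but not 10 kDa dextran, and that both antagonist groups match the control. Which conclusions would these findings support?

Lower resistance and greater tracer passage could reflect either looser junctions or poorer cell coverage. Four days of 10 µM prucalopride, ending without serum, might kill some cells or slow their replacement, and a small bare area could lower resistance by 20%. However, gaps left by missing cells would be micrometres wide and would readily admit 10 kDa dextran, which is only a few nanometres across. Cell loss sufficient to raise passage of the smaller tracers should therefore raise that of the larger one too, probably by a greater proportion. Its unchanged passage argues against this explanation. The cultures also start confluent, limiting the influence of proliferation, and the controls share the serum withdrawal.

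An off-target action deserves consideration because 10 µM is far above the concentration needed to activate the receptor. Yet nonspecific toxicity should persist with GR113808, whereas this selective antagonist abolishes the effect and does nothing alone. Together with the size selectivity, that makes general injury unlikely.

The findings would support the conclusion that prucalopride, acting through serotonin type 4 receptors, modestly increases the permeability of hCMEC/D3 monolayers to ions and small solutes, with an effect detectable at 3 kDa but not at 10 kDa. Size-selective loosening of the paracellular junctions is the likeliest explanation. The results would not identify the junctional proteins or signalling steps involved, define an exact size cutoff, or establish the same effect at clinical doses in the much tighter barrier of the living brain.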